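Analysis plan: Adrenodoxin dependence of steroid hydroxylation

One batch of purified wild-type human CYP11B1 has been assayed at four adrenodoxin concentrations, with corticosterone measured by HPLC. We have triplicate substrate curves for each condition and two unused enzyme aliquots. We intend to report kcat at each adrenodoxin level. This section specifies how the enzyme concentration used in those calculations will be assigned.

Ordinarily, one would add substrate, dithionite and CO and read the difference spectrum. Here, partial reduction would hide enzyme and inflate every kcat.

Instead, one aliquot will contain 5 mM Cymal-5 in substrate's place before reduction and gassing. We will accept its CO value (Δε450−490 = 91 mM⁻¹ cm⁻¹) only if absolute spectra show the 392 nm peak fully replaced by one near 448 nm, without P420. The other will stay ferric, saturated with 400 µM 11-deoxycorticosterone. Provided its spin shift is clean, ε393 = 96 mM⁻¹ cm⁻¹ will supply the cross-check and fallback concentration.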